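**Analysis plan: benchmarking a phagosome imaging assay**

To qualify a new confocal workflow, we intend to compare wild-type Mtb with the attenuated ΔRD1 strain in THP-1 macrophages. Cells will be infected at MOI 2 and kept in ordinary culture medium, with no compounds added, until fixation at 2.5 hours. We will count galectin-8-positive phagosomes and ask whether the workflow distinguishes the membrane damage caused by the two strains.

**Choice of marker.** Galectin-8 is appropriate for this comparison. It becomes misleading when Mtb-infected human macrophages receive 50 μM BAPTA-AM, which prevents its recruitment even though damage continues. Our cells will remain in ordinary medium, so no chelator will suppress the local Ca²⁺ signal. Under these conditions galectin-8 is more sensitive than galectin-3, which labels fewer phagosomes and tends to appear later.

**Measurement.** We will immunostain galectin-8 and image both infections with identical settings. An analyst unaware of strain identity will divide the number of galectin-8-positive bacterial compartments by the total number of intracellular bacterial compartments. Each independent infection will contribute one value per strain.

**Comparison.** We will report the difference between strains, paired by experiment, with its confidence interval. Because ΔRD1 is deficient in damaging phagosomes, we expect it to give the lower value.

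**Decision.** Galectin-8 will be our primary endpoint, and we will interpret a smaller positive fraction as less frequent phagosome damage.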